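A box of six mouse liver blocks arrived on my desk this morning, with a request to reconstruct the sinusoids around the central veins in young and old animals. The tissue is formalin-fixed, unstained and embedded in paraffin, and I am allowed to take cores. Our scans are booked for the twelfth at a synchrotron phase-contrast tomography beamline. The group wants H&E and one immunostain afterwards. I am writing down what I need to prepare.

Protein is only about 0.45 g/cm³ denser than wax, so the boundaries I want give a weak signal. That matters on laboratory scanners, where flux and coherence are limited and liver can look almost blank. There I would pilot a narrow core with a long exposure, drift correction and phase retrieval. If it failed, I would freeze-dry fixed, unstained tissue, scan it in air and embed it afterwards for histology. That largely preserves architecture but can leave only about 30% of the volume.

Our booking is at a synchrotron, though. Its bright, coherent beam can turn those small density differences into usable phase contrast. I have no reason to accept the shrinkage, and I will keep the tissue in paraffin.

1. I will ask the beamline scientist about the field of view, then punch cores that fit it, avoiding bubbles and cracks.
2. I will mount each core rigidly and record its orientation. The remainder of each block will provide control sections.
3. We will choose the energy, propagation distance and exposure on a spare core. I want several voxels across a sinusoid. Voxel size is effective detector pixel size × R1/(R1 + R2), where R1 is the distance from source to sample and R2 that from sample to detector. With this nearly parallel beam, R1 dwarfs R2, so the voxel is essentially the effective pixel.
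4. I will reconstruct that core with phase retrieval, correcting any drift. Results in wax are not uniform across facilities, so I will check that I can follow sinusoids through the slices before running all six.
5. Back home, I will section the cores, perform H&E and the immunostain, and compare them with the unscanned controls.
6. I will locate each slide within its volume using the veins, allow for sectioning distortion, and confirm that the channels I traced really are sinusoids.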